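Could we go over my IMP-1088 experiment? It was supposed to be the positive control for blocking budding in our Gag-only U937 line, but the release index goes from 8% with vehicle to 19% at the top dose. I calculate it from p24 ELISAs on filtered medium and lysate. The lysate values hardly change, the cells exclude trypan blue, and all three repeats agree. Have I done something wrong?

Your technique is probably fine, and the drug may well be blocking budding. The likely problem is the index. With steady lysate values, your figures mean about 2.7 times more p24 in the medium, but filtration and ELISA cannot distinguish particles from free Gag.

IMP-1088 leaves new Gag unmyristoylated and unable to assemble on membranes. That Gag can apparently leave viable cells in soluble form, raising total p24 even as particle release collapses. The route is unknown, so confirm this in your line. Spin cleared medium through 20% sucrose at about 120,000 g for one hour at 4°C and blot the top layer and equal proportions of each pellet. If Gag rises on top and falls in the pellet relative to vehicle, your control worked. Calculate your index from pelleted Gag and label the ELISA values "total supernatant p24". Also use a dose that doesn't raise medium LDH, since trypan blue misses cells that have already disintegrated.

If the extra Gag pellets, check that it resists proteinase K unless Triton is added. That would indicate real release in particles or vesicles, possibly of Gag myristoylated before dosing, which U937 cells may store internally, particularly if differentiated. Pretreat for 24 hours, wash, and collect for another 24 in fresh drug, confirming inhibition by alkyne-myristate labeling. An increase that survives this is worth pursuing with a second NMT inhibitor.

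If neither fraction shows extra Gag, check ELISA dilution linearity with matched detergent in both sample types, since uncleaved Gag can read poorly. G2A Gag is a useful second control for blocked budding, also judged by its pellet. Treat some with IMP-1088 to see whether its supernatant p24 rises too, since the drug also affects host proteins.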